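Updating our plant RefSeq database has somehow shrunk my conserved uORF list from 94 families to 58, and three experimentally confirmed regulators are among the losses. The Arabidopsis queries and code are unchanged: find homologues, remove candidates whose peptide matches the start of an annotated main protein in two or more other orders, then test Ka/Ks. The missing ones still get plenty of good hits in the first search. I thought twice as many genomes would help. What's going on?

Your main-protein filter is the likely culprit. Real regulatory uORFs can be fused to the main ORF in a sizeable minority of transcripts, even across distant orders, through alternative splicing or annotation errors. Your threshold is a fixed two orders, so every added genome is another chance for a real uORF to be rejected. Widely conserved uORFs are the most exposed.

Check where the 36 lost families drop out, then open the records that disqualified your three confirmed regulators. Look for newly added predicted proteins (XP_ accessions) that consist of just the peptide, or have an N-terminal extension most of their orthologues lack. Rerunning with the old database for that filter alone should restore them.

If so, replace the count with a proportion: among transcripts matching both the uORF and the main ORF, calculate fused / (fused + separate), requiring at least ten. Start by setting aside those at 0.3 or more. Candidates just below that could be regulators or protein fragments, so keep them flagged for reporter tests. Don't count standalone peptide annotations as fusions. The cutoff is a rule of thumb, so tune it on known artefacts and confirmed regulators, including your three and the often fused S-adenosylmethionine decarboxylase uORF. Simply raising the count will fail again as RefSeq grows.

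If they pass that filter, check whether a hit limit now fills with close relatives, or poor alignments and paralogues are distorting Ka/Ks. Raise the limit and use one good orthologue per order. Keep the 94 as your working list meanwhile, though a few losses may prove to be real artefacts.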